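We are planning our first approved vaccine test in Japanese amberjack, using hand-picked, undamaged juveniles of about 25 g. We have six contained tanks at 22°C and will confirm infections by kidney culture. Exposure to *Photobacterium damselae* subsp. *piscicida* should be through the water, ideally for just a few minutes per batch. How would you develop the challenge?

Start with the journey you are asking the agent to make, through a protective layer to a target beneath. Where that layer is hard to cross, even a potent agent looks feeble. Biochemists see something similar with oily inhibitors that reach a protein through its membrane. Changing the lipids can make them seem much weaker, possibly by hindering penetration.

For you, the layer is skin and mucus. If it stops the bacteria, your controls will look resistant and any benefit of vaccination will be hidden.

I can only suspect this in your species. In yellowtail kingfish, on limited evidence, two-minute baths give sparse, unpredictable deaths in intact fish even at 10⁷ CFU/mL, probably for this reason. Changing concentration is unlikely to rescue them as a test, but a small cut makes mortality dose-dependent.

Settle entry before dose, then. With wounding approved, anesthetize unvaccinated fish, make one 1–2 mm tail cut, and immerse for two minutes at 10⁴, 10⁵, 10⁶ or 10⁷ CFU/mL. Use about 20 per dose, alongside intact fish, and adopt the cut if it is needed to reach 60–80% mortality. Uninjured kingfish rarely acquire the disease from tankmates, so marked groups can share water. Do likewise if sterile-bath companions, cut and uncut, remain uninfected.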